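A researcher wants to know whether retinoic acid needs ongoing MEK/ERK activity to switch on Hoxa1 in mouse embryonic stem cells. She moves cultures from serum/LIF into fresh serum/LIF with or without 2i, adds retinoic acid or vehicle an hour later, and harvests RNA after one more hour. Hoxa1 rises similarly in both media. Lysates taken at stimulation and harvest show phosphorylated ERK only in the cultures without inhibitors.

An endpoint RNA measurement reflects what happened before harvest, so the inference depends on whether ERK was suppressed while the transcript accumulated.

In 2i, that can fail during long assays. CHIR99021 can restore phosphorylated ERK from about 8 hours after feeding despite PD0325901. A slow response, such as Nanog autorepression, therefore needs testing with PD0325901 alone in serum/LIF.

Here, the time since first exposure is 1 hour of pretreatment plus 1 hour of stimulation, or 2 hours. That lies well inside the roughly 4 hours during which phosphorylated ERK remains undetectable. Experience varies between laboratories, so the window should be checked in one's own cells, and her lysates already do that at both ends of the response.

The ordinary comparison therefore applies. For each medium, she divides normalised Hoxa1 expression with retinoic acid by expression with vehicle, then compares these fold inductions across biological replicates. A requirement for ERK would push the ratio in 2i towards one. Since induction is preserved, she can conclude that this early response does not need ongoing MEK/ERK activity under these conditions.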